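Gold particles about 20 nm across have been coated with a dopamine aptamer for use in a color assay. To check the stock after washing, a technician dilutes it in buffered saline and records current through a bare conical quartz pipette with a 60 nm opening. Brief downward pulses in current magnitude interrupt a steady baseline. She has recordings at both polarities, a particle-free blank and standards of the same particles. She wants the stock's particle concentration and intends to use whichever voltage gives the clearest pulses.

Polarity needs special care when switching aptamers line a rectifying pore. Changes in the lining's charge density and permeability then tend to cancel on the high-current branch, so the low-current branch is the one to read. This pipette is bare, however, and its pulses come from particles physically obstructing the opening. There is no switching wall layer, and the technician's ordinary choice is right.

The calculation follows from how pulses arise.

1. An open pipette of resistance R passes I0 = V/R. A passing particle displaces electrolyte and adds resistance ΔR, giving I = V/(R + ΔR). The pulse depth is therefore |I0|·ΔR/(R + ΔR). For a given fractional obstruction, more baseline current produces a deeper pulse.

2. A pulse can be counted only if a particle enters and its signal exceeds the noise. She should choose the polarity and voltage giving clear, well-separated events on a stable baseline, then keep them fixed.

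3. Noise occasionally resembles a pulse. She should set a threshold, such as five baseline standard deviations, and apply it to every recording, including the blank.

4. Dilute particles arrive independently, so their arrival rate is proportional to concentration C. With N events in time t, the corrected rate is f = N/t − fblank = kC. Plotting f against the standards' concentrations gives k as the slope.

5. The same k applies to the unknown if the pipette, buffer, voltage and particle coating are unchanged. For dilution factor d, the stock concentration is d·f/k.

6. Independent arrivals follow Poisson statistics, so relative counting uncertainty is about 1/√N. Collecting 400 events gives roughly 5%, before calibration uncertainty is included.

As a final check, a twofold dilution should halve the corrected rate while leaving pulse depth unchanged. Repeating one standard at the end will reveal whether partial clogging has altered k.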